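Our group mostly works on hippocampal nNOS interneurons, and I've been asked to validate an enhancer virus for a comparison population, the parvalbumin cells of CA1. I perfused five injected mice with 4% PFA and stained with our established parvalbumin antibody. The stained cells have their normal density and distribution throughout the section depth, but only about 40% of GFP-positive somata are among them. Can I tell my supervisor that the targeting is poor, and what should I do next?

The first thing most people would do is confirm the count and then try a lower viral dose, and that is the right course here.

Your colleagues may distrust low overlap because of their own antigen. When hippocampal neurons are scored with an nNOS antibody, 4% PFA can leave many true positives unstained, and brief 1% fixation should be tried before the virus is blamed. You stained for parvalbumin, however, which is reliably detected after 4% PFA, and your sections show the expected population. You have no reason to change fixatives.

Select GFP-positive somata with the antibody channel hidden, then score them in thin confocal planes. Work out 100 × double-positive somata / all GFP-positive somata separately for the five mice. Note the layer and distance from the injection site of the negative cells, since off-target expression is often greatest near the center.

If the figure holds, tell your supervisor that specificity is poor at this dose. Inject a dilution series, process it with your existing protocol, and consider another vector if overlap remains low.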